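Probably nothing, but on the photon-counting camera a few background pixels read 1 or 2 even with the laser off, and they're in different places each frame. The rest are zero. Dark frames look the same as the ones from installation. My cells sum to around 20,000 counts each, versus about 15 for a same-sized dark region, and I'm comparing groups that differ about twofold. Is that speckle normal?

Yes, that's normal. Sparse counts that move between frames are ordinary detector background, from thermal events or spurious counts during readout. Hot pixels would stay in the same place, and your match to the installation darks is good evidence that nothing has changed.

At 15 counts against 20,000, it contributes less than 0.1% of your signal. That is well below even the photon shot noise of about 140 counts per cell, and irrelevant to a twofold difference.

Carry on with the same settings for both groups. For your usual background subtraction, use a nearby cell-free region with the laser on, which also accounts for fluorescence from the medium and takes care of the dark counts at the same time.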